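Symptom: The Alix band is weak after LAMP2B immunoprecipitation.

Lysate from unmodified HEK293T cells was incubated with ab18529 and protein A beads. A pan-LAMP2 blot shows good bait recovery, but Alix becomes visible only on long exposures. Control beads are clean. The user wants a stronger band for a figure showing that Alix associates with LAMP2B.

Possible cause: Alix may be riding on LAMP2A. That isoform associates with Alix and CD63, and ab18529 can capture it in quantity. Pan-LAMP2 blots cannot separate the isoforms, and scaling up would strengthen the misleading band.

Action: Before optimizing, probe the eluate for LAMP2A with ab18528, since this cross-reaction has only limited, qualitative support. If it is positive, repeat in cells lacking only LAMP2A, checking that their lysate retains LAMP2B and Alix. Losing Alix indicates dependence on LAMP2A. Assign it to LAMP2B only if recovery survives this knockout and requires LAMP2B.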